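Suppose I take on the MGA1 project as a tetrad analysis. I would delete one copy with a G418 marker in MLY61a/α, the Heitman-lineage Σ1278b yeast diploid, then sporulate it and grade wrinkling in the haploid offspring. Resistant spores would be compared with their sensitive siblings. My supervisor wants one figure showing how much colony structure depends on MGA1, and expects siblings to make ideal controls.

These siblings will differ at another gene that matters. MLY61a/α is heterozygous for a premature RIM15 stop, 1216G>T, which half the spores should inherit regardless of mating type. In haploids of this lineage, RIM15 loss changes little alone but amplifies the weak or invisible effect of deleting MGA1. Pooling resistant spores would blend single and double mutants.

My procedure will be as follows.

1. I will dissect tetrads and identify knockouts on 200 mg/L G418.
2. I will determine mating types and compare within just one, since MATα colonies in this lineage are less wrinkled independently of RIM15.
3. I will sequence across RIM15 position 1216 in each candidate, where G is intact and T is the stop.
4. I will choose several spores from each of four classes, covering MGA1 present or deleted with either RIM15 allele.
5. I will grow them together on yeast extract and peptone agar containing 0.5% glucose, and grade them on day six.
6. I will compare knockouts with controls separately among G spores and T spores. A smaller defect among G spores means I report an interaction. Equal defects mean the plain sibling comparison holds.

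My supervisor will probably ask, "Can you promise that picking the G spores gives us a clean answer?"

No, not entirely. It removes the interaction with defective RIM15, but other background differences can still segregate. The stop is the likely reason that the standard MATα strain, MLY40α, shows the enhanced defect, though another variant could contribute and could turn up among my spores. Disagreement between spores of the same class would warn me of that.

I will build the figure from G spores of one mating type if they agree. If they don't, I will delete MGA1 directly in the RIM15-intact haploid MLY41a and use that pair.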